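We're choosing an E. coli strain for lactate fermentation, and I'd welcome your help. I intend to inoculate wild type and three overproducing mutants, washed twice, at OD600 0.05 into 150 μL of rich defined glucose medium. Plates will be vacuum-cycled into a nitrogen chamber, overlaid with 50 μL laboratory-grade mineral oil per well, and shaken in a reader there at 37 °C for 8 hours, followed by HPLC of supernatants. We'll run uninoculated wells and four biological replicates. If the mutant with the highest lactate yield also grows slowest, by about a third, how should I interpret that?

Slower growth is a natural consequence of diverting glucose to lactate. Mixed-acid fermentation yields up to about three ATP per glucose, because acetate formation supplies an extra one, whereas lactate fermentation yields two. At similar glucose uptake, a strongly lactate-producing mutant could therefore grow up to roughly a third more slowly.

Residual oxygen could distort the comparison, particularly because mineral oil dissolves more of it than water does. Even if air-saturated, however, the medium and oil together hold only roughly 0.1 µmol, against about 1.5 to 3 µmol of glucose at typical concentrations. That could fully oxidise only around 1% of the sugar, and vacuum cycling and shaking under nitrogen reduce it further. Any effect should be early and small.

The single endpoint also catches strains at different stages. Faster cultures acidify sooner, and acidity favours lactate production, but this would tend to flatter the faster strains, so it is a poor explanation for the slowest one winning. Yield should be calculated per glucose consumed, using the uninoculated wells as the starting reference, and growth rate should come from the exponential phase.

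The result is best read as a real trade-off between lactate yield and growth, consistent with lower ATP yield, although an additional burden from the mutations is possible. That mutant is the leading candidate if glucose conversion matters most, or if biomass can be grown in a separate stage. For a single-stage process, lactate produced per litre per hour should also be compared, since a faster strain with slightly lower yield may be more productive.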